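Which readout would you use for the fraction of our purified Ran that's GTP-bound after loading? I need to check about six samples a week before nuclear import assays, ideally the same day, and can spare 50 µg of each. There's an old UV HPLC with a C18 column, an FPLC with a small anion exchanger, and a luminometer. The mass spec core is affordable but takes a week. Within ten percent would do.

I'd use the UV HPLC with ion pairing. It measures GDP and GTP in one run, and because they absorb equally, the GTP fraction is simply its peak area divided by their sum. Your 50 µg is about 2 nmol, plenty for ten percent accuracy, and six samples take an afternoon.

- Remove free nucleotide with two successive spin desalting columns in cold buffer containing 5 mM MgCl2. Leftover GTP is the main source of error, so process a loading mix without protein as a control.
- Heat 50 µg in about 60 µL at 95 °C for two minutes, chill, spin for ten minutes at full speed and inject 20 to 50 µL of supernatant.
- Run isocratically at 1 mL/min in 100 mM potassium phosphate pH 6.5, 10 mM tetrabutylammonium bromide and 7.5% acetonitrile, detecting at 254 nm. GDP elutes before GTP, usually within 15 minutes. Lower the acetonitrile if they overlap.
- Include a GDP and GTP mixture at about 0.5 nmol each, plus GTP heated like the samples to correct for breakdown. Total nucleotide should approach one per Ran, and substantially more means carryover.

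Equilibrate until retention times are stable, and dedicate the column to this method, since the reagent never fully washes out. Flush out the phosphate with 10% acetonitrile before storage.

If the HPLC proves unreliable, the anion exchanger is a good substitute. Dilute the same extract into 20 mM Tris pH 8 and run a gradient from 0 to 400 mM NaCl over 20 column volumes. Inject everything, as sensitivity is lower. Luminescence requires enzymatic conversions and more calibration, so it pays off only with many more samples, while mass spectrometry is best kept for a single cross-check.

Run your GTP stock on the first day, too. Ran prefers GDP, so modest contamination can noticeably limit loading. If that happens, use fresh GTP in larger excess or repeat the exchange.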